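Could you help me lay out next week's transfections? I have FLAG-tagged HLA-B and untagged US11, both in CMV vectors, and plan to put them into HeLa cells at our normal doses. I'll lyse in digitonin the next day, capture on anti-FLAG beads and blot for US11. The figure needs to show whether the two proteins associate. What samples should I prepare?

Your figure is about association, and CMV is a suitable promoter for both partners in that experiment. Strong substrate expression causes trouble when the question is whether US11 degrades a class I molecule, because a sensitive heavy chain can then remain mostly stable and be mistaken for a resistant one. Binding is still detectable under those conditions, and you are making no claim about stability.

Prepare four dishes: HLA-B with US11, HLA-B alone, US11 alone, and US11 with an unrelated FLAG-tagged membrane protein such as CD99. Give each the same total DNA. Save some of every cleared lysate as input, treat the beads identically, and probe inputs and eluates for both FLAG and US11. The US11-only dish reveals sticking to the beads, while the unrelated protein tests for nonspecific recovery with a membrane bait.

If US11 is clearly enriched with HLA-B over those controls, describe the proteins as associated, without inferring degradation. Go ahead with your present vectors at the normal doses.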